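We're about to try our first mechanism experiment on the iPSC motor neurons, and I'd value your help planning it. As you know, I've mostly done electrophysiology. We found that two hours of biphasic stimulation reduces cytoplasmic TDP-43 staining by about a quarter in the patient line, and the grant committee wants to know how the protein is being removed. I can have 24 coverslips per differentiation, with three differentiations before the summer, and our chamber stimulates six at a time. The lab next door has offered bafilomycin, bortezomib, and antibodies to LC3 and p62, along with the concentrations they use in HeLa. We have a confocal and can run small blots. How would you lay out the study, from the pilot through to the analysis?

I'd first check that TDP-43 is actually removed, since less cytoplasmic staining could also mean nuclear re-entry or aggregation.

Use the first differentiation as your pilot. Give twelve coverslips to stimulation versus sham, imaging nuclear and cytoplasmic TDP-43 and blotting soluble and insoluble fractions, pooling coverslips if needed. Use the other twelve for dosing, as HeLa concentrations may not suit neurons. Try vehicle, 25 and 100 nM bafilomycin and 20 and 100 nM bortezomib for three hours, each with sham or stimulation for the last two. Electrical stimulation may weaken a bafilomycin block, though that's uncertain in motor neurons, so harvest as it ends, before markers can rebuild. Choose the lowest doses that raise LC3-II or ubiquitinated proteins, respectively, under both conditions (you'll need a ubiquitin antibody), and patch cells on the two spare coverslips to confirm they still fire. If stimulation erases the LC3-II rise, try lysosomal protease inhibitors, checked the same way.

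If total TDP-43 falls, use each remaining differentiation for sham and stimulation with vehicle, bafilomycin or bortezomib, four coverslips each. Add drugs an hour beforehand and keep them in throughout. That makes two stimulation runs, each containing all three treatments with time-matched shams, provided the baths are separate. Otherwise, run each drug separately and rotate the order. If TDP-43 only relocates, spend those cells on a nuclear transport time course instead.

Image blind with fixed settings, using nuclear and neuronal masks, and average per coverslip. Ask whether either drug shrinks the stimulation effect relative to its own sham. Continued loss argues against a route only if its block held during stimulation. Differentiations are your replicates, so show both individually and present the result as preliminary. Freezing spare progenitors now makes a confirmatory third run much easier.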